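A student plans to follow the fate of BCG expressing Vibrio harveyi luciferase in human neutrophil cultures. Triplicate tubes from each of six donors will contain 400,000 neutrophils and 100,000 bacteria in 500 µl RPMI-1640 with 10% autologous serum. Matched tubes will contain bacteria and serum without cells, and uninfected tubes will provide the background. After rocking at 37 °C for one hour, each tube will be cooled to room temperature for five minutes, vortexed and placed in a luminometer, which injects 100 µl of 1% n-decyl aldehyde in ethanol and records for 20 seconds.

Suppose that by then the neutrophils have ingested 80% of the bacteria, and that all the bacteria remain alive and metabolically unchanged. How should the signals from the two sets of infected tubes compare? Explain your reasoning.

The two sets of infected tubes should give approximately the same signal, both well above the uninfected background. Ingestion of 80% of the bacteria should not produce an 80% fall in light.

Bacterial luciferase emits light when it oxidises reduced flavin mononucleotide and a long-chain aldehyde using oxygen. The bacteria supply the enzyme and reduced flavin, so with aldehyde and oxygen available, output reflects the number of metabolically active bacteria. Both sets received 100,000 bacteria, all remain alive and unchanged, and one hour is negligible against a BCG doubling time of roughly a day. The whole tube is read, so ingested bacteria are still in the sample.

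The step worth considering is whether the aldehyde can reach bacteria inside phagosomes during a 20-second reading. If it could not, only the extracellular 20% would glow, mimicking killing. However, decanal is a small, uncharged, lipophilic molecule that crosses membranes rapidly without a transporter. It already has to penetrate the waxy mycobacterial envelope in both sets of tubes, and the plasma and phagosomal membranes add little to that barrier. Diffusion across a few micrometres of cell takes well under a second. The injection also provides a large excess, roughly 0.17% aldehyde, along with about 17% ethanol, which makes membranes more permeable still. Substrate access should therefore not appreciably dim the ingested bacteria.

The other conditions are comparable. Both sets have the same serum, volume, cooling period and injection, rocking and vortexing keep them aerated, and 400,000 neutrophils in half a millilitre absorb very little light.

After background subtraction, the ratio of the signal with neutrophils to that without should be close to one for each donor, within normal replicate variation. The assay reports bacterial metabolic viability wherever the bacteria are, and phagocytosis alone leaves that unchanged.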